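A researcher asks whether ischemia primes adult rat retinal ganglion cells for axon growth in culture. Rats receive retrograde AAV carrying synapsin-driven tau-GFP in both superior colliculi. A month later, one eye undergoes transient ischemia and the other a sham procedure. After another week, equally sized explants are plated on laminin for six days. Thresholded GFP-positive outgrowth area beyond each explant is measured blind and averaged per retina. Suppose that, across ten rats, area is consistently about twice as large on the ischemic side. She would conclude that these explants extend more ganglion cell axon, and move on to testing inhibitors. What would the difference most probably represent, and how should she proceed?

The first thing to settle is whether green area outside an explant really means ganglion cell axon. Ischemia activates glia, and other retinal cells can migrate or extend processes, which would trouble a brightfield measurement. Here, though, the label arrives retrogradely from the colliculi under a neuronal promoter, so it should be well restricted to ganglion cells. Both sides were labelled a month before the insult, making unequal uptake or ischemic disruption of viral transport an unlikely explanation. Random injection differences would not consistently favour the ischemic eye across ten rats.

Could survival distort the comparison? Ischemia should leave fewer ganglion cells, which works against the observed increase. It might select hardier cells or improve their subsequent survival in culture, but her claim concerns axon output per explant, and that would hold either way.

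Next I'd consider the threshold. Brighter reporter expression could reveal more axons, but I see no strong reason for injury to increase synapsin-driven expression. Looser bundling or beading could alter area, and migrating phagocytes could carry fluorescent debris. Those are possible contributions, yet nothing described points to them producing a consistent doubling, and rounded cells or fragments look quite different from long, continuous fibres. Blind measurement and averaging per retina also deal with observer bias and inflated sample size.

Finally, the direction makes biological sense. Adult ganglion cells normally grow poorly, and prior injury, with its accompanying glial and inflammatory signals, can promote growth when they are explanted days later.

The difference therefore most probably represents a real increase in ganglion cell axon outgrowth, and I'm fairly confident of that reading, though twice the area need not mean exactly twice the length. She should go ahead with the inhibitors, keeping the paired ischemic and sham design so that she can distinguish loss of priming from general suppression of growth.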